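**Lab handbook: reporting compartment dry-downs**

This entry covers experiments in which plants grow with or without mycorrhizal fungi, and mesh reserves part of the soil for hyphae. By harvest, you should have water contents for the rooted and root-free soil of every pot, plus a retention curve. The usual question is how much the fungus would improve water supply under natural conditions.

Straight subtraction can inflate the benefit, because mesh may interrupt flow in drying loam and leave controls artificially wet.

1. Dry fungus-free cores with and without mesh, measuring potentials across the midplane, because few soils have been checked.
2. Predict compartment moisture for both arrangements from these readings, the retention curve and each pot's rooted-soil moisture, since pots dry unequally.
3. Verify that controls follow the mesh prediction, which tests the calibration.
4. Claim additional depletion only beyond the no-mesh prediction, because hyphae bridging the mesh could account for everything up to it.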